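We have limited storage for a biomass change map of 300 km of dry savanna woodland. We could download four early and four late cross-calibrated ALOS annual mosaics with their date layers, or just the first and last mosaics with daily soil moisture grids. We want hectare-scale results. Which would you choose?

Either way, you're subtracting images pieced together from separate days. Each day's conditions then appear as change, and outside records help only if the delivered values still reflect them.

With just two mosaics, one wet path in the final year would typically give a band of false growth, and you'd have no other year to expose it.

Take the eight mosaics. Their stripes may be only weakly related to soil moisture, probably partly because the provider has modified the data, so the grids might not help much. Work out change for all 16 early–late pairs, and use the date layers to separate path combinations. Flag those outside the 10th–90th percentiles within moving windows several paths wide. Mask areas that most windows flag, then composite each period with years weighted by their surviving pairs.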